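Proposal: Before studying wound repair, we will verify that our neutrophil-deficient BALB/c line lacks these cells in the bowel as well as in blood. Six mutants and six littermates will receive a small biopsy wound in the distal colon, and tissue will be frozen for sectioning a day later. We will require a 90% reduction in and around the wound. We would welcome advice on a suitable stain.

Review: The tempting choice is Ly6G alone, as in blood. That would rest the whole test on an identification rule moved into different surroundings, where objects it never had to distinguish may satisfy it. In nematodes fed a fluorescent fatty acid, the brightest spots are normally gut granules, yet in newly dormant daf-2 larvae they are mostly fat droplets, possibly owing to fat storage. The customary reading then misnames them.

Your sections would contain a similarly misnamed population in the epithelium around each wound. It would remain positive in an animal with no neutrophils at all, so you would underestimate the reduction and might abandon a perfectly good line.

Ly6G is strongly expressed by distal colonocytes, including uninflamed ones, although it is scant or absent in proximal epithelium. Please specify neutrophil elastase with E-cadherin and DAPI, and define a neutrophil as elastase-positive and E-cadherin-negative. Place wounds at a fixed distance from the anus, and confirm nuclear shape in a sample of counted cells. Apply your 90% criterion to those counts, taken over equal lengths of bowel wall.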